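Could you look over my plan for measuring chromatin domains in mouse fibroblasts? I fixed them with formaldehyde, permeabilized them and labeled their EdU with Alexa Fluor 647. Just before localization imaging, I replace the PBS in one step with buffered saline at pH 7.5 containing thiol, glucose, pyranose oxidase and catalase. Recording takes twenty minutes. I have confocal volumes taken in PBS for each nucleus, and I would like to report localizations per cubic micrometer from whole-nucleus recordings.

Fixed nuclei can lose roughly 40% of their volume within minutes when they are plunged into acid near pH 3.6, as may happen when someone wants a DNA dye to flash. Such experiments call for lowering the pH over hours. Your exchange, however, takes the cells from PBS to saline at pH 7.5, and pyranose oxidase does not acidify it, so that cause of shrinkage is absent. Keep the one-step exchange and record as planned. For each nucleus, divide the localization count N by its measured PBS volume V, and report N/V with no shrinkage factor.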